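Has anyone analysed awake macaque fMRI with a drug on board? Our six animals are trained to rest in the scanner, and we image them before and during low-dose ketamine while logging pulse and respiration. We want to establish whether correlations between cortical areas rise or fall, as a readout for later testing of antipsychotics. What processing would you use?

Most people would start with motion and physiological regression, which can leave structured artefacts resembling stronger correlations. In humans given ketamine, removing noise through spatial independent component analysis (ICA) can turn mainly rises into mainly falls.

That is less certain in macaques, so process your runs with and without ICA, inspecting components yourself. Also add phase-scrambled ICA and physiological regressors (|r| < 0.1 against the originals) to a model of tissue and motion. If this mimics ICA, suspect lost degrees of freedom. Otherwise prefer ICA plus physiology, publishing the alternatives because overcleaning remains possible.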